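An energy-transfer sensor is meant to report when a hinged protein closes around its ligand. Two fluorescent proteins placed in its most mobile loops seem ideal, yet can yield fewer working sensors than fusions to its barely moving ends. The insertions probably disturb folding or closure.

In general, equipment attached to a protein can damage it before ever being used.

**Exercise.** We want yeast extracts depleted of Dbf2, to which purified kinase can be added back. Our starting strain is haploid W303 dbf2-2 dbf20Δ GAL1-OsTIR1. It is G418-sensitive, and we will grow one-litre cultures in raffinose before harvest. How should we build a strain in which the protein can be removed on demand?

**Solution.** The obvious tool, a C-terminal degron, corresponds to the fluorescent inserts, and the already fragile kinase to the hinge. With Dbf20 gone, further damage threatens survival. Indeed, direct tagging is lethal without galactose or auxin, probably through lost activity, so there would be no culture to harvest. One miniAID repeat fails just as three do.

The sensor builder moves the attachment, but the established remedy here changes the cell. First integrate CDC14-TAB6-1, a dominant allele that partly bypasses the step downstream of Dbf2, and sequence it. Then add 3×miniAID-kanMX, selecting on YPD with G418 at 25°C, and check that dbf2-2 is retained. This strain grows, but stops proliferating in 1% galactose with 0.1–0.25 mM auxin. Choose the harvest time by western blot, and make control extracts from cells with the same bypass.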